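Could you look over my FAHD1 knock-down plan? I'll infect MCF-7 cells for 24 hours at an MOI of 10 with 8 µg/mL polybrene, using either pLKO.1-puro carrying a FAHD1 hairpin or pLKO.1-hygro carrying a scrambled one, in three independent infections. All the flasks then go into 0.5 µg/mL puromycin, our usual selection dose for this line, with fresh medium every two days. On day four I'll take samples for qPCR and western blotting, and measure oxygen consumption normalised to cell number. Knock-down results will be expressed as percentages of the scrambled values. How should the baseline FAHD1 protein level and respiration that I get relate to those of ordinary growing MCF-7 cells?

Puromycin stops translation and kills cells unless they make puromycin acetyltransferase. Your hairpin vector supplies that enzyme, but pLKO.1-hygro only confers hygromycin resistance, so the scrambled cells will be as sensitive as uninfected MCF-7. At your usual selection dose, most should be dead or dying by day four.

I might otherwise wonder whether infection or the scrambled hairpin shifts FAHD1 a little, but that hardly matters next to losing the control culture. You won't get a baseline that resembles growing cells. Expect little RNA or protein, a FAHD1 signal that can't be interpreted, and very low oxygen consumption per flask. Dividing by cell number won't rescue that, because the remaining cells are poisoned. Percentages of those values would be meaningless, and the knock-down could even appear to increase respiration.

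Put the scrambled hairpin in pLKO.1-puro so both arms undergo the same selection. Include uninfected cells with puromycin to confirm killing, and without it to show how closely the corrected control matches ordinary MCF-7.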